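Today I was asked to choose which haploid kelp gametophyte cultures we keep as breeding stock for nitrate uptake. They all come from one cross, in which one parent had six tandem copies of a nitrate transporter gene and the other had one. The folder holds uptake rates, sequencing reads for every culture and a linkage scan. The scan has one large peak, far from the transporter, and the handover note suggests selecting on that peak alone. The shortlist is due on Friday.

Before discarding anything, I need to know whether transporter dosage matters. The scan cannot settle that, because cultures with the six-copy parent's markers may have lost repeats. I don't know whether ours did.

I'll calculate every culture's count as mean deduplicated repeat coverage over single-copy flank coverage, then estimate the slope of uptake on copies, with its confidence interval, within each peak genotype. If copies help alongside the favorable allele, I'll select on both and recount before breeding. I'll disregard copies only if the interval excludes a worthwhile gain.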